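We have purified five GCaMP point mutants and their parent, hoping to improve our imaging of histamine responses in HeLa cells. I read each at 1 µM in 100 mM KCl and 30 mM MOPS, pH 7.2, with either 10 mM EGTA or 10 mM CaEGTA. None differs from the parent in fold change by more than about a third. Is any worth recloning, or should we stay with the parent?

Calling these mutants equivalent could cost you a sensor that performs severalfold better in cells. Cytosol contains roughly 0.5–1 mM free Mg²⁺, and your solutions contain none. Magnesium binds calmodulin and can multiply the calcium-free signal without moving the saturated one. Because even point mutants differ in susceptibility, normalizing to the parent does not cancel the error.

1. Read all six proteins calcium-free and calcium-saturated, each with and without 1 mM free Mg²⁺, calculated allowing for EGTA binding.
2. Rank them by R = Fsaturated/Fcalcium-free with magnesium. This is the comparison that matters most. See whether the order survives at 0.5 and 2 mM.
3. Titrate the leaders with magnesium present to get Kd and the Hill coefficient n. At resting calcium c, calculate θ = cⁿ/(Kdⁿ + cⁿ) and maximum ΔF/F₀ = R/[1 + (R − 1)θ] − 1.
4. Compare saturated brightness, since a wide range can belong to a dim protein.

The effect is documented for only a few related sensors, so confirm your finalists beside the parent in HeLa cells with histamine and ionomycin.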